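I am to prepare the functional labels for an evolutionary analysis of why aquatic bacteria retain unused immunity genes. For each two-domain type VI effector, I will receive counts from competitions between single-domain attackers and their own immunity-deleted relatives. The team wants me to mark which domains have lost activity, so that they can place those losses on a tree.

Equating surviving relatives with lost activity could put imaginary losses on our tree. One Aeromonas domain spares defenceless kin yet works, although how often this happens is unknown. For each apparent loss, I need secretion confirmed and the domain expressed in another species, periplasmically for wall enzymes. Where it is toxic, I'll request immunity mapping in that species, with induction raised and the attacker's other antibacterial effectors removed so they cannot hide the result. Meanwhile, I'll code these domains as unknown and won't count their immunity genes as unused.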